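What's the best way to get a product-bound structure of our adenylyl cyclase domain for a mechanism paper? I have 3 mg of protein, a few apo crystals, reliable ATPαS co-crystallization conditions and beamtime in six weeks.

I'd co-crystallize with cAMP, pyrophosphate and metal in a small grid around your ATPαS conditions, seeded from those crystals. That builds on what already works and saves your scarce apo crystals.

Use your usual protein concentration with 5 to 10 mM cAMP, 1 to 2 mM pyrophosphate and 5 mM MgCl2, incubated for 30 minutes on ice. The products usually bind weakly, so keep cAMP high and neutralize the stock. Add pyrophosphate last and spin before setting drops, because its metal salts precipitate and can grow convincing crystals. Wash the seed crystals to limit ATPαS carryover.

At 10 mg/mL you have 300 µL, and 96 drops at 200 nL use only about 20 µL plus dead volume. Spend up to 1 mg this week, including some drops with manganese for its anomalous signal, and grow spare ATPαS crystals alongside.

If nothing useful appears by week three, I'd try these in order:

- Co-crystallize with 5 mM ATP and magnesium or manganese, letting the enzyme make its products. This is worth starting immediately if you know the construct is active, though it can give mixtures. Leave out any calcium used to stall turnover.
- Soak the apo crystals with 10 to 20 mM cAMP plus pyrophosphate and metal, trying about 10 minutes and 2 hours. This works best if the apo and ATPαS conformations are similar.
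- Exchange ATPαS out of spare crystals through several changes of product solution over a day. You'll have plenty to try, but residual analogue can confuse the density.

Keep both products and metal at full concentration in the cryoprotectant, since they can wash out in seconds. Aim to freeze 10 to 15 crystals by week five, and check one at home if possible.

If LC-MS of an old drop shows that your ATPαS isomer slowly turns over, also age a few co-crystals without fresh analogue and freeze them quickly without added products. Product formed in place can keep a just-reacted pose that added product misses, though yours would be the thio analogue of cAMP and may relax or leave first.

For the paper, confirm each product separately in omit maps, because you may get pyrophosphate alone. Also compare domain closure with your ATPαS structure, remembering that a shared lattice can favor the substrate conformation.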